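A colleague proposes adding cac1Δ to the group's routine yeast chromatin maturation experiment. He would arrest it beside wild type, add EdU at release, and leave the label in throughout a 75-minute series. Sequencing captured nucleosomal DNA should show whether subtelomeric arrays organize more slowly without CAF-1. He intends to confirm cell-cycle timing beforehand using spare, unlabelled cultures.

The detail that stands out is that timing will be checked without EdU, while all the chromatin will come from cells exposed to it. Unlabelled cac1Δ replicates at about the wild-type pace, so this check will probably look reassuring. Yet the group's routine dose may activate the mutant's checkpoint and profoundly disrupt its S phase. Although support for this is qualitative, the cost could be a lost series or a false assembly defect.

He should extend the preliminary check to include labelled and unlabelled cultures of each genotype, using the full planned dose and duration. Flow cytometry will show whether DNA content rises on schedule, and a Rad53 phosphorylation blot, if available, will report on the checkpoint.

The plan can stand if all four cultures behave normally. If both mutant cultures trail by the same amount, he should investigate the isolate or the arrest. If either genotype falters specifically with EdU, he should shorten or weaken the exposure and check again, or run the entire comparison with heavy isotopes and density separation.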